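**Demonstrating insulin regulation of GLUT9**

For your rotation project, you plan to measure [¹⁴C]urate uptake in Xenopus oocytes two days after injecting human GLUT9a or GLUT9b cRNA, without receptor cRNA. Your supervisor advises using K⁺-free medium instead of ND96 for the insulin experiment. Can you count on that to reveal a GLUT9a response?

Yes, this is established for your system. Expect roughly tripled uptake, whereas ND96 leaves GLUT9a's response undetectable and ranks GLUT9b first by fold change.

1. After expression, substitute NaCl for ND96's KCl, which removes K⁺ while preserving tonicity.
2. Treat with 1 μM insulin and assay in that solution (pH 7.4, about 25°C), because both isoforms respond there.
3. Include untreated and water-injected oocytes to define baseline and background.
4. Record the buffer, absolute gains and fold changes, because K⁺ removal alters the isoforms' baselines differently.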